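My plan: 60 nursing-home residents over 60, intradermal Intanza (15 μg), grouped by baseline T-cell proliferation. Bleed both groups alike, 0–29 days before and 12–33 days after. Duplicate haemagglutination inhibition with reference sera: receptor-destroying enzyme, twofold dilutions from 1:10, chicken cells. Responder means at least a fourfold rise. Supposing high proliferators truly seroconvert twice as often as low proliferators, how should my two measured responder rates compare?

Let's follow the antibody. Baseline titres change little over 29 days unless influenza intervenes. After vaccination, antibody rises towards a peak at roughly two to four weeks, so a day-12 bleed could miss a slow responder. But we are mostly recalling memory in these residents, and much of the rise has happened by then. To erase a twofold difference, we would have to lose half the high group's responders while keeping all the low group's, which is implausible with matched timing.

Next we treat the serum with receptor-destroying enzyme, which removes nonspecific inhibitors and leaves antibody to block agglutination. Some H3N2 viruses agglutinate chicken cells poorly, but we would see that when titrating the antigen, before reading any sera.

Finally we turn antibody into twofold steps. Borderline rises can land on either side of fourfold, and rises below 1:10 are hidden. Both groups face the same rules, so we expect only modest blurring.

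We should therefore measure about twice the responder rate in high proliferators, perhaps with both rates slightly understated. For illustration, true rates of 60% and 30% would become 54% and 27% if we missed a tenth of responders. With about 30 per group, the observed ratio could scatter considerably around two.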